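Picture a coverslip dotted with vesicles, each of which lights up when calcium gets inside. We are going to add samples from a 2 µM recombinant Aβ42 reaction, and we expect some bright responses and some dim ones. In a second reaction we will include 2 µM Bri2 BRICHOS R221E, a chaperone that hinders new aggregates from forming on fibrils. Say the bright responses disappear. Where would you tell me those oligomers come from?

You are tempted to say fibrils. But in this very assay, BRICHOS quiets the bright Aβ42 oligomers after they have been made. A dark vesicle cannot tell you whether they were prevented or disabled.

So give your inhibitor some ready-made oligomers. Take an untreated reaction at half-time and divide it. One portion gets an equivalent of BRICHOS, and the other gets buffer. Wait only briefly, then count bright and dim events, with BRICHOS alone as your blank. Steady counts would favour prevention, which you would confirm by seeding. Here the bright count falls, so you owe me three experiments.

Fit both populations alongside fibril growth at several concentrations, letting oligomers form from monomer too. The bright ones arrive earlier than secondary nucleation predicts. Next, compare reactions with and without 1.5% sonicated seeds. Seeds give mostly dim events. Finally, try an unrelated inhibitor, the small molecule M1. It cuts the dim events and leaves bright ones dominant.

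So the bright oligomers are probably primary, perhaps topped up by fibrils. Write that down once your own three experiments agree.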